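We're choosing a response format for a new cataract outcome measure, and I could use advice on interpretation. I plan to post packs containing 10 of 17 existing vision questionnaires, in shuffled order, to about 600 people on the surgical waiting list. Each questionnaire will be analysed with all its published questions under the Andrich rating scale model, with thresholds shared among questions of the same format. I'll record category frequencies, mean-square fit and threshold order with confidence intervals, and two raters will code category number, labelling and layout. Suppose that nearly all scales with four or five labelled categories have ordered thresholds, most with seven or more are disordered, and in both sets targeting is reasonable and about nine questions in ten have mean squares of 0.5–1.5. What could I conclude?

The comparison draws on one patient population, with overlapping respondents and shuffled order, so differences in visual disability and fatigue should largely cancel. Reasonable targeting in both sets also makes it unlikely that the long scales are disordered merely because patients cluster at one end.

One thing that does not cancel is the room available for thresholds. More categories place thresholds closer together and offer more chances for a reversal. However, each questionnaire goes to roughly 350 people, and even a 50% return gives well over a thousand responses for ten questions sharing a format. Chance could reverse a close pair, especially in a format used by only one or two questions, but is unlikely to produce the overall pattern, and the confidence intervals will identify doubtful cases. A real reversal means that some category is never the most probable response at any level of disability. That is relevant to choosing a format, although it does not show that patients rank the categories backwards. It is also compatible with acceptable mean squares, which assess a different property.

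The other difference is that category number comes bundled with wording, labelling and layout. Long scales often label only their ends, so missing labels could account for a substantial part of the disorder. The raters' coding will show how far these features can be separated, although 17 questionnaires allow little adjustment. This limits the explanation more than the decision, because the successful combination can be adopted whole.

The reasonable conclusion is that, in patients awaiting cataract surgery, four or five labelled categories generally work as distinct, ordered steps, whereas the longer formats tested usually contain underused categories. Four or five fully labelled options are therefore a sound choice for the new measure, to be confirmed in its pilot. The results would not establish that category number alone causes disorder, or that the longer questionnaires give invalid or less precise scores.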